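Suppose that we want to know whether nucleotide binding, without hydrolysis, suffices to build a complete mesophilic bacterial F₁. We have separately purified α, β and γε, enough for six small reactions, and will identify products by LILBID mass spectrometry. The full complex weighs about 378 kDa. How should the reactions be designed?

The task requires removing one function while preserving another at the same site. Such interventions often damage both, inflating the importance of the intended target. In HIV antibody mapping, a mutation that fills a gap in the viral sugar coat also blocks antibodies to an adjoining patch, so responses to the gap are overcounted.

Likewise, if a non-hydrolysable analogue also disturbed the ring, we would wrongly conclude that assembly requires hydrolysis.

Analogues are indeed not always interchangeable. AMP-PNP can yield only α₂β₂γε, near 270 kDa, where ADP and ATPγS support the third αβ pair. Findings vary between laboratories, so test each ligand. Run ATP, ADP, ATPγS, AMP-PNP and no nucleotide, with subunits at 3:3:1 and 2 mM each of nucleotide and MgCl₂, for one hour at 4 °C. Interpret a missing 378 kDa species only if ATP produces it under identical settings.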